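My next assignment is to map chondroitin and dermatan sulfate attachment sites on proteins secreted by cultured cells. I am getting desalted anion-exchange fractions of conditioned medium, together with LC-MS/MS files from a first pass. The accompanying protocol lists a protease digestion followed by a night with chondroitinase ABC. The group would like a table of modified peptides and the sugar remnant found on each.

I should start with what else that resin would bind. Cultures shed nucleic acids, and nothing in this protocol removes them. Since they inhibit chondroitinase, I cannot take a long incubation as proof of complete trimming. Octasaccharides might be the majority, and the usual hexasaccharide settings would give me a short table with no sign of trouble.

So the fractions get benzonase before they see any lyase. I will use two hours at 37 °C, buffered at pH 8.0 with 50 mM Tris-HCl plus 2 mM MgCl2 and 1 mM CaCl2, followed by heat inactivation and ultrafiltration.

The first-pass files are still usable if I widen the search. I will keep 993.2809 Da on serine and add up to four increments of 379.1115 Da, with 79.9568 Da per sulfate.

I have little evidence on how strongly this varies between cultures, so one aliquot will skip the nuclease. If its long remnants give way to hexasaccharides in the treated material, I will attribute them to incomplete digestion and draw no biological conclusion from their length.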